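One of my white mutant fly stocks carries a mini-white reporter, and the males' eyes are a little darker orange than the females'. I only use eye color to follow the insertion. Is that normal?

Yes, that's normal. Mini-white often gives darker eyes in males because it retains some of the white gene's dosage compensation response. This is especially clear for insertions on the X, but it also happens with autosomal ones.

You can carry on following the insertion by scoring colored versus white eyes, as long as your crosses stay in a white mutant background. If you ever use shade to tell one copy from two, compare flies of the same sex and age, since the pigment deepens over the first few days.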